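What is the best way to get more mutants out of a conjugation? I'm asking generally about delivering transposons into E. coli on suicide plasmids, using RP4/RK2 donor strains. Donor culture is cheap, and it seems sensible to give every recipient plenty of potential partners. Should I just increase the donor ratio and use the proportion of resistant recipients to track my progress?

**Top answer:** People commonly add donors and watch the resistant proportion, but that measure overlooks the recipients they lose along the way. Going from one donor per recipient to ten leaves far fewer E. coli able to form colonies, and can leave you with fewer mutants. The damage comes from the conjugation machinery acting on cells without entry exclusion. Whether every affected cell dies is unsettled.

Wild-type RP4 prevents repeated mating with trbK, so restore that gene by placing it inside your transposon. Give it the BBa_J23108 promoter and a ribosome-binding site designed for 50,000 arbitrary units with the De Novo DNA calculator. Mate for 5 hours on LB agar at 30°C, remove donors by counterselection, and track edited cells per mating. With mariner at 10:1, that brings some thirty times as many as a standard vector. The benefit isn't established above that ratio.

If your current matings already provide enough clones, leave the vector alone, as retained trbK could interfere with future RP4 transfers. If you are short of mutants, add trbK before you add donors.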